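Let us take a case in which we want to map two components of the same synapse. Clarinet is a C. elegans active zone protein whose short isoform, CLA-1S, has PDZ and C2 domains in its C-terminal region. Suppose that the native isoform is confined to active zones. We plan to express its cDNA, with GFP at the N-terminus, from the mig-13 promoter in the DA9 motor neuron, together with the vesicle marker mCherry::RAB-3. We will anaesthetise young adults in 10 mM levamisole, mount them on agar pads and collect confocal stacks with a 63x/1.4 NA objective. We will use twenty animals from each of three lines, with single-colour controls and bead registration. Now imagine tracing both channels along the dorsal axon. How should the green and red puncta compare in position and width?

I start with the sizes. An active zone is roughly 0.2 to 0.4 µm across, whereas a vesicle cluster extends roughly 1 µm along the axon. My lateral resolution is about 0.25 µm, and DA9 boutons lie a few micrometres apart, so I should resolve both the individual synapses and the width difference.

Could GFP obstruct targeting? It would have to disable an essential anchoring site, but the PDZ and C2 domains, the obvious candidates, lie at the opposite end. I think that is unlikely.

Could overexpression saturate the docking sites? To erase the width difference, excess protein would have to fill the bouton at a brightness approaching that of the concentrated active zone pool. Moderate excess is more likely to add faint haze or cell body signal, and comparing dimmer and brighter lines would reveal any broadening.

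I therefore expect a row of roughly twenty to twenty-five paired puncta in the posterior dorsal axon. Each green CLA-1S punctum should sit within or at the edge of a broader red RAB-3 punctum, with nearly one-to-one correspondence. The traces should peak at almost the same positions, with green distinctly narrower, often near the diffraction limit, and little signal between synapses.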